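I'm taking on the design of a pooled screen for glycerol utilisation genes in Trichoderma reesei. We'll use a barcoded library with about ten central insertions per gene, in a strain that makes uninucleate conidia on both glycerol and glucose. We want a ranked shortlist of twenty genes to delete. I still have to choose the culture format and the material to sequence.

The obvious worry is that one odd insertion could misrepresent a gene, but ten per gene will let me check them against each other.

My concern is the growth habit, since these competitors lengthen and intertwine instead of splitting apart. Wherever descendants stay together, they share their founder's luck, and a bulk sample may record that luck as faithfully as any difference in ability.

In a flask, then, a few thriving germlings could dominate my DNA, and I'd waste deletions on genes whose carriers merely lost out. This is the probable explanation in T. atroviride, where replicate correlations are near 0.1 for liquid mycelium and near 0.6 for conidia from agar. Even there the evidence is modest, and I can only suspect that T. reesei behaves alike.

My default will be to plate spores and harvest their successors. I'll split fresh conidia into a reference and triplicate inocula for 1% glycerol and 1% glucose minimal agar, wait until this strain's new conidia mature, and mix each harvest before extraction. A pilot alongside flasks should show whether plates really replicate better. To keep general sporulation genes off the shortlist, I'll demand a defect against the glucose control as well as the starting sample.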